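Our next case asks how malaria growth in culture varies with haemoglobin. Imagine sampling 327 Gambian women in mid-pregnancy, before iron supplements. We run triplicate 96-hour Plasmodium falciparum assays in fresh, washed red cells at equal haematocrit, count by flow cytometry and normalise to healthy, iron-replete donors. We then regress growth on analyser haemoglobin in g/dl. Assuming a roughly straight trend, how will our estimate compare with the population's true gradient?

Your assay was developed on ordinary adult red cells, so it quietly assumes that equal haematocrit means similar cell numbers and that nucleic acid staining marks parasites. Iron-deficient cells are smaller, and a fall from 88 to 75 fl puts about 17% more cells in a well. A fixed inoculum would then start at about 15% lower parasitaemia, which could steepen the trend if you used only the final percentage. Expressing growth as final over starting parasitaemia in each sample removes that arithmetic effect. Reticulocytes can also take up the dye, but they are usually a small fraction before supplementation, lose RNA during culture and can be gated against uninfected cells. I wouldn't expect much distortion with those normal practices.

Error in haemoglobin could flatten the slope. As rough figures, an analyser error of 0.2 g/dl against a population spread of 1.3 g/dl attenuates it by only about 2%. Including day-to-day variation might make that 5–10% if your target is each woman's usual haemoglobin. Pregnancy also dilutes haemoglobin through plasma expansion, but that is part of the real relationship in the population you want to describe. Noise in the growth assay mainly widens the interval.

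You might also wonder whether clinical categories would give a different answer, since anaemia cut-offs in pregnancy vary. Those cut-offs never enter your regression. With a roughly straight trend, continuous haemoglobin is the appropriate predictor, and grouping would only discard information.

I would expect your estimate to be close to the population's true gradient, within sampling error and at most slightly flattened. Report it as the change in growth, in percentage points of donor control, per g/dl, with its confidence interval. It describes the association in unsupplemented women in mid-pregnancy, without showing that haemoglobin itself causes the difference.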